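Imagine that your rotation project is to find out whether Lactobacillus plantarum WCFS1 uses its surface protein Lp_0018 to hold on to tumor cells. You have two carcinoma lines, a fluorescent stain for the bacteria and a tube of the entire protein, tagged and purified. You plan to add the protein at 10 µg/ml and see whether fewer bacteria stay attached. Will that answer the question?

With that tube, you should expect about ten to thirty times more bacteria on the cells. Lp_0018 binds both partners and bridges them, and adding more makes it worse.

Its grip on bacteria requires the N-terminal region, so remove that and keep the substrate-binding domain. Now check the fragment by flow cytometry, against bacteria and host cells separately. If it still binds bacteria, even weakly, or has stopped binding the cells, redraw the boundaries. If it binds only the cells, you have your competitor.

Set up fragment, entire protein and albumin in parallel at 10 µg/ml. Add stained bacteria at an OD600 near 0.5, wait an hour, rinse three times with phosphate-buffered saline, and measure.

The fragment gives no enhancement, and on most lines it removes a quarter to two thirds of adhesion. On a given line it can do nothing. If you see a fall, it is most likely taking the native protein's sites, so proceed to deletion and complementation. If both lines stay flat, keep the candidate until you have tried more fragment or a third line.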